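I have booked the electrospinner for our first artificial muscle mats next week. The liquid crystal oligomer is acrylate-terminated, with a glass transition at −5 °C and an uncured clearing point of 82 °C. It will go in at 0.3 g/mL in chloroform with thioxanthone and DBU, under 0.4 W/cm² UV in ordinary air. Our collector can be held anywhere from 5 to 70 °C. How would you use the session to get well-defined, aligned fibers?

Make fast gelation your goal, and start at a measured surface temperature of 50 °C, comfortably under your clearing point. The cold settings promise slower relaxation, but they also risk leaving fibers uncured long enough to coalesce, lose alignment or later wash away. In this chemistry, quicker crosslinking appears to win that tradeoff.

Then repeat the run unheated, changing nothing else, because 50 °C is a lightly supported starting value. Soak both mats in dichloromethane. Keep the setting that leaves distinct fibers in electron micrographs and strong birefringence under polarized light.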